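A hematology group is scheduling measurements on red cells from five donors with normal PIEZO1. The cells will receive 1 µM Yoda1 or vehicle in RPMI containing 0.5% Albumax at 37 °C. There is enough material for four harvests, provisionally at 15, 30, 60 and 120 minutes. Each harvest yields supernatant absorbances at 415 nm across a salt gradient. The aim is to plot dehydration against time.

Each absorbance counts the cells whose bursting threshold has been crossed. Thresholds vary, so readings against tonicity x form a sigmoid:

A(x) = low + (high − low)/[1 + (x/C50)^h].

Cells that have shed salt and water withstand greater dilution. Fitting this equation and subtracting each donor's vehicle C50 from the treated C50 therefore gives a negative number, but only after the loss exceeds assay noise.

That condition fixes the schedule. In this culture medium, the difference stays near zero for some 3 hours and emerges at around 6. All four proposed harvests would fall on the flat stretch and wrongly suggest no response. Move them to 0.5, 3, 6 and 24 hours.

Inactive drug would also give zero, so reserve a little suspension for a 30-minute exposure to 1 µM Yoda1 after washing into saline with 2 mM calcium, where a shift should already be visible. RPMI's lower calcium is the suspected reason for the contrast. Since the timing is not firmly established, run one donor first and verify late shifts against pellet water content.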